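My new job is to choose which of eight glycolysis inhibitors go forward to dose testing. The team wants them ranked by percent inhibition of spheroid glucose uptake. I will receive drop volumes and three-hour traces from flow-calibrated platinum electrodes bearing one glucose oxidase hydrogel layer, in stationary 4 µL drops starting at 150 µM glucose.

These currents come from enzyme-made peroxide, including whatever accumulates in the drop, so direct conversion understates uptake. I'll request cell-free drops and enzyme-free electrodes. If they reveal substantial peroxide, I'll multiply background-subtracted current by the fraction of volume remaining and try a·exp(−kP·t) + c·exp(−k·t). For now, the slower rate, kP, stands for peroxide clearance and k for glucose loss to tissue and sensor.

Consumption is my leading explanation for steeper declines, ahead of diffusion lags or cellular peroxide removal. I'll advance only compounds whose effect holds up in a glucose assay of harvested drops.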